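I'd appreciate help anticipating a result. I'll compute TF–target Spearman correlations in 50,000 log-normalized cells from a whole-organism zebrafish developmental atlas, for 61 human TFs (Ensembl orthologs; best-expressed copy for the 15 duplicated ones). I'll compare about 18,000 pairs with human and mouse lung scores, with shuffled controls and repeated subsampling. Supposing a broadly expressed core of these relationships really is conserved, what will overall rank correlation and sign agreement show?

Correlations across a whole developing fish mostly reflect lineage and stage, whereas lung correlations reflect lung cell types. Broadly active programmes, such as proliferation and immediate-early responses, can contribute to both. Many remaining pairs will be context-specific or close to zero, with nearly arbitrary signs, so they will dilute the conserved core.

Choosing one duplicate could miss a relationship that passed to the other copy. However, this affects only 15 of 61 factors, about a quarter of the pairs, and the best-expressed copy is the likelier one to retain a broad role. Even complete loss of signal in those factors would reduce the overall correlation by only roughly a quarter. It would not erase or reverse the agreement contributed by the other 46.

Expect a modest positive rank correlation with both mammals, as a rough guess 0.1 to 0.3, and sign agreement somewhat above the shuffled baseline, perhaps 55 to 65% if that baseline is near half. Both should persist under subsampling, with the strongest agreement among the broadly expressed pairs.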